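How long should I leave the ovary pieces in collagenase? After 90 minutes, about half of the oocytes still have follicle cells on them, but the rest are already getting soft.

Stop earlier, at around 60 minutes, and don't wait for every oocyte to come clean. Softening means they are overdigested, and it is better to peel a few by hand than lose the batch. If today's are still in enzyme, wash them now and keep only the firm ones.

Having both soft and coated oocytes usually means uneven digestion, because the outside of a clump is exposed much longer than the middle. Tease the ovary into clusters of five to ten oocytes and rinse until the solution is clear. Use 1 to 2 mg/mL collagenase in calcium-free OR2, with about 10 mL for 2 to 3 mL of tissue, rocking gently at 18 to 20 °C. Check a sample every ten minutes from 30 minutes onward, and stop when most are free and roughly half are bare. You can remove the free ones and give the remaining clumps another 10 to 15 minutes.

Wash five or six times in calcium-free OR2, then rock for another 15 minutes without enzyme, which sheds many loosened follicles. Transfer to ND96 or Barth's solution with calcium at 16 to 18 °C. Remove stubborn layers with fine forceps or by gentle passage through a fire-polished pipette slightly wider than the oocyte.

If small clusters still soften, suspect the enzyme next, especially with a new lot, since contaminating protease activity varies. Check that the digestion buffer really is calcium-free, as calcium promotes that damage, then compare 0.5, 1 and 2 mg/mL on the same ovary. Adding 1 mg/mL BSA or soybean trypsin inhibitor can help. The other possibility is a poor ovary, so keep a few undigested oocytes alongside. If those are also soft or mottled, change frogs.

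As a fallback, digest for just 30 minutes and defolliculate by hand. Either way, let them recover overnight before injecting, because damaged oocytes are much easier to spot the next morning.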